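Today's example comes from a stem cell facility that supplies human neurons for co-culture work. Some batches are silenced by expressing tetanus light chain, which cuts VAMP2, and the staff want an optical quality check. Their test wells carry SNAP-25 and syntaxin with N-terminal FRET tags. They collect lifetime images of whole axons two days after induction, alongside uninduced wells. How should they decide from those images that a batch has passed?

Notice that the protein being cut carries neither tag. Both labelled partners are intact, and they can stay together in boutons without VAMP2, probably as binary complexes promoted by the active zone. If you demand that the hotspots disappear, you will throw away properly silenced batches.

So look at the shafts. Their signal comes from cis complexes left behind by fusion, and it nearly vanishes after a day or two without exocytosis. Fit the bound fraction at matched, near-endogenous acceptor levels. Pass a batch when its shafts approach background and immunostaining confirms the loss of VAMP2.

What should you expect in the boutons? Go to the uninduced wells and calculate bouton minus adjacent shaft, choosing shaft without docked vesicles. Silenced boutons should sit near that difference or slightly above it. In cultured cortical neurons that means roughly an eighth of the donor stays bound. We cannot assume the same figure for these human cells, so have the facility establish it in a batch whose silence has been confirmed by recording.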